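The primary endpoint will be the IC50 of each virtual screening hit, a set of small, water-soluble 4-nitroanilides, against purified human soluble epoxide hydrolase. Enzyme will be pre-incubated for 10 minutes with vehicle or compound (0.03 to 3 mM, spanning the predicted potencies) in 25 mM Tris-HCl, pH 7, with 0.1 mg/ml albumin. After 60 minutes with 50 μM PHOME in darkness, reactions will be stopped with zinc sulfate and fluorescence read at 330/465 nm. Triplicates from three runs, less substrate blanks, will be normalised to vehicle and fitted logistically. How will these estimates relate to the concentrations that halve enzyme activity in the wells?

We need fluorescence to track product equally well at every inhibitor concentration, so let's follow the light into the well. We excite at 330 nm, and 4-nitroanilides absorb strongly there. Their band peaks around 315 nm, with an extinction coefficient at 330 nm of roughly 10,000 per molar per centimetre.

Taking a rough effective path of 0.3 cm, we get an absorbance of 0.09 at 0.03 mM, 0.3 at 0.1 mM and 3 at 1 mM. We therefore lose about a fifth of the signal at our lowest dose, half near 0.1 mM and most of it in the millimolar range. Plate geometry changes the details, but an entirely inactive compound would give a convincing inhibition curve within our dosing range.

Our corrections don't remove this. Subtracting substrate blanks deals with added background, whereas absorption removes a proportion of the product's signal. The vehicle wells contain no absorber, and zinc sulfate leaves the compound in place. All three runs would reproduce the same distortion.

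We might also worry that substrate runs low over 60 minutes, which would push IC50s upwards. That depends on the enzyme loading, but even 50% conversion under first-order conditions shifts the midpoint only about 1.4-fold. Absorption could make a true 1 mM inhibitor look roughly ten times more potent.

The fitted IC50s will therefore be lower than the concentrations that really halve activity, with weak and inactive compounds bunching at very roughly 0.1 mM. Only compounds acting well below that would be measured approximately correctly, and the ranking may largely reflect absorbance. We should add each dilution series to a fixed amount of the fluorescent product, 6-methoxy-2-naphthaldehyde, or to stopped vehicle reactions, and use that to correct modest attenuation. At the higher doses, where little light survives, we should measure product by a separation method such as LC-MS.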